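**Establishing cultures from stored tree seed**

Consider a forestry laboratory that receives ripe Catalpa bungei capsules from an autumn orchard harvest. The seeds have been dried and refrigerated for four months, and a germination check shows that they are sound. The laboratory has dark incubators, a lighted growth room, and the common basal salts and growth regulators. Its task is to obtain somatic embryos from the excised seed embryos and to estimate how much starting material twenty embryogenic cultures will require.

Most workers would begin with 2,4-D and very little cytokinin, intending to select yellow, friable callus. With this material, the result is brown tissue that dies when subcultured. Make cytokinin the dominant regulator instead, and retain green, compact callus, from which embryogenic tissue develops two media later.

**Induction.** Prepare full-strength MS containing 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, at pH 5.6–5.8. Incubate intact embryos in darkness at 25°C. Separate the cotyledons, hypocotyl and plumule as they emerge, and continue on the same medium. Score at 20 days and subculture at three-week intervals. Somewhat more than half should form green callus. Using 2.0 mg/L BA gives about as much, with more browning.

**Intermediate culture.** Place green, compact callus on DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Provide a 16-hour photoperiod at about 50 µmol/m²/s. Roughly half becomes yellow-green and compact, although far less does so if NAA is sharply reduced.

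**Conversion.** Transfer the yellow-green tissue to 1.5-strength or ordinary MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. The return to MS is essential, as DKW does not support this stage. Measure BA carefully, since either more or less lowers the response. Allow 20 days for about a sixth to become embryogenic.

**Planning.** Overall yield is the product of the three stage rates, or around 4% without division of callus. Twenty cultures therefore require roughly 500 explants.

How widely these rates apply across genotypes is uncertain. For unfamiliar seed, compare 1.0, 1.5 and 2.0 mg/L BA at induction in three replicates of about 27 explants. Record each callus colour separately, break ties in green callus by choosing less browning, and verify embryo formation. None of this rules out 2,4-D with immature embryos, more cytokinin or other salt strengths.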